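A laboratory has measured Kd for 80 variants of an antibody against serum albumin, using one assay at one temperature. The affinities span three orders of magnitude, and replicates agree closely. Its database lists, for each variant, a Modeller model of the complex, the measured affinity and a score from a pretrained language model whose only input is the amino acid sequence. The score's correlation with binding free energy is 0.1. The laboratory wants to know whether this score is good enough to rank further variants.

Start with how each number arises. For variant i, the measurement is

yᵢ = RT ln Kd,ᵢ = gᵢ + εᵢ,

where gᵢ is the true binding free energy and εᵢ is assay error.

A score computed on model m from builder B can be written as

s(i, B, m) = fᵢ + b(i, B) + e(i, B, m).

Here fᵢ is the score given correct inputs, b is the error shared by that builder's models of the variant, and e is scatter between models. Averaging n independent models divides the variance of e by n but leaves b untouched. If these errors are uncorrelated with f, y and each other, then

r(observed) = r(f, y) × √[Var(f) / (Var(f) + Var(b) + Var(e)/n)].

A score that reads modeled coordinates can therefore look weak because of its builder, however many models are averaged. In that case, one should try a second builder before rejecting it.

This laboratory's score reads only the sequence. The Modeller structures never enter the calculation, so b and e are zero and the square root equals one. Rebuilding would return exactly the same 80 scores. The ordinary evaluation applies.

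First, orient the score so that lower values predict tighter binding, and plot it against y to check for outliers or curvature.

Second, calculate Pearson's correlation, along with Spearman's because the goal is ranking.

Third, resample the 80 variants with replacement a few thousand times, taking the 2.5th and 97.5th percentiles of each correlation as its interval.

Fourth, allow for ε by repeatedly correlating two copies of y, each perturbed with independent Gaussian assay error. With close replicates and a wide affinity range, this ceiling will be high.

If both intervals exclude a useful correlation, the weakness belongs to the score, and the laboratory should choose another predictor for this antibody.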